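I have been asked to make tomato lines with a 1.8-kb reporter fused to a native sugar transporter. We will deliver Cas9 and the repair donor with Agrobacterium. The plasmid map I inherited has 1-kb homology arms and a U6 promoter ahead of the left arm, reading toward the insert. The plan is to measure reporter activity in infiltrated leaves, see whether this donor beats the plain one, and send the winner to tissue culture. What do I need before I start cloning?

If those two donors tied, I might write "U6 does not help" when I had only tested one placement. A promoter can do nothing at the left end yet raise knock-in severalfold from the right. Retreating to the plain donor could leave me with no lines after months of culture.

So I need a third donor, with U6 outside the right arm, reading backward through the insert. All three will share the same arms and intron-containing, in-frame reporter, with guide sites flanking each whole module. I will infiltrate them with identical Cas9 and guides, measure after two days, and divide each activity by the promoterless value. After at least three independent experiments, I will advance the best. If tomato leaves prove unworkable for screening, I will take the right-end reverse design.

Insert length is no reason to replace U6, since opening the duplex may not need a complete transcript. That mechanism is unproven, and evidence for the right end is narrow, so my own locus should decide.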